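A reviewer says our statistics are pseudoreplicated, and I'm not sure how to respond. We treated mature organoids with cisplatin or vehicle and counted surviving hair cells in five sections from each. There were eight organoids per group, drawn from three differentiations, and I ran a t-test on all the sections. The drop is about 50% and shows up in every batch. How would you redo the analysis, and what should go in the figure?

The reviewer is right, because sections from one organoid aren't independent. Agree and reanalyse, as a consistent 50% drop should hold up.

1. Average the five sections to give one value per organoid.
2. If organoids were treated in separate wells, fit treatment with differentiation as a blocking factor, logging counts if their spread grows with the mean.
3. Add a paired t-test on the three batch means, which tests reproducibility but has little power. Make this primary if organoids shared wells.
4. Plot all eight organoids per group, coloured by differentiation, with paired batch means overlaid. Report the reduction with its 95% confidence interval, and give section, organoid and batch numbers.

You could reply, "We agree and have reanalysed the data, averaging sections within organoids and accounting for differentiation batch."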